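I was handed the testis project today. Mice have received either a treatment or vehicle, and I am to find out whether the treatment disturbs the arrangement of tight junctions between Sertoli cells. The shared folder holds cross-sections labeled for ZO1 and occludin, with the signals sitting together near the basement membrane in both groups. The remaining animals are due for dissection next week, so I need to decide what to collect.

Sertoli junctions lie in a mesh parallel to the tubule wall, so a cross-section shows only where the blade met it. A shattered mesh could leave the same overlapping basal dots as a healthy one. The folder therefore tells me where the proteins are, but I need face-on views of whole tubules to know whether they join up.

I will take one fresh testis per mouse, handling both groups side by side, peel off the tunica and tease out the tubules in PBS. Three incubations follow, each ending with a wash. First comes collagenase, at 1 mg/ml for 5 minutes at room temperature. Next is fixation for 5 hours at 4°C in PBS containing 1% paraformaldehyde and 2 mM CaCl₂. Then I permeabilize for 25 minutes with 0.25% Triton X-100 and 0.05% Tween 20 in PBS.

After blocking for 1–2 hours with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 in PBS, I will leave the tubules in ZO1 and WT1 antibodies overnight at 4°C. Occludin would need validating first. In the morning I wash, give secondaries 1–2 hours, wash again and mount.

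Imaging is where I must take most care. I want maximum-intensity projections of confocal stacks spanning only the nearer junctional layer, or the opposite wall could disguise breaks. Stage matters, so I will sample several stretches per mouse and count the share of WT1-positive cells with closed outlines, remembering that this score is unvalidated. Broken outlines in vehicle animals would make me suspect my preparation.

I will section the other testis for claudin-11, claudin-3 and JAM1, and reserve further testes for electron microscopy and interstitial sulfo-NHS-LC-biotin injection, since connected ZO1 proves neither membrane contact nor sealing. I should also record any germ cell loss, which might change the pattern. I cannot assume this approach will catch subtle damage.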